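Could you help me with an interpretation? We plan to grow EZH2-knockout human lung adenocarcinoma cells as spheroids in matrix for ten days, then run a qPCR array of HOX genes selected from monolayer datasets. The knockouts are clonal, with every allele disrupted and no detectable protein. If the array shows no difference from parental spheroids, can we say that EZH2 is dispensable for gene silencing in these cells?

People will first suspect surviving unedited cells, but your verified clones rule that out.

I'd look at where the gene list came from. You'd be judging a regulator's whole role by targets chosen under other growth conditions. Its removal can leave some genes locked while freeing others, probably through patchy loss of the repressive mark, and the division needn't be the same in every culture.

Your array could therefore contain only genes that stay locked in spheroids, and you'd call EZH2 dispensable while missing everything it silences. Mouse lung adenocarcinoma gives reason to suspect this, though I can't promise that human cells follow it. There, the response depends on the culture system. Hox genes rise in null monolayers, but in tumoroids they keep H3K27me3 and stay silent, while lineage genes such as Foxp2 lose it and respond.

A flat array would thus support a statement about those HOX genes in spheroids only. Run RNA-seq on both genotypes in both formats, and analyze each format separately. Check raw HOX counts to distinguish unchanged from unexpressed. Then map H3K27me3 in the spheroids, and look for upregulated genes whose peaks disappear or drop at least twofold.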